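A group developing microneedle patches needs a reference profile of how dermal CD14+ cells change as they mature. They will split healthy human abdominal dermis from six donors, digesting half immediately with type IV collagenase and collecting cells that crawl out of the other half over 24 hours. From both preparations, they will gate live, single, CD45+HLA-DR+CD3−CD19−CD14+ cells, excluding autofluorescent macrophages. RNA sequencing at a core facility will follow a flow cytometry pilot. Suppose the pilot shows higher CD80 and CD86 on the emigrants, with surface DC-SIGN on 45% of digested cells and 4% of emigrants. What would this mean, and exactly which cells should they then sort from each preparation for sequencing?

Higher CD80 and CD86 with lower DC-SIGN resembles maturation, since dendritic cells can reduce DC-SIGN as they activate. That reading requires both preparations to contain the same cell type. Digestion, however, releases cells whether or not they can migrate, whereas crawl-out collects only those that leave. A fall from 45% to 4% could therefore arise without any cell losing the marker.

The stated gate leaves room for this. Excluding autofluorescent macrophages still retains CD14+CD1c− monocyte-derived macrophages alongside CD14+CD1c+ dendritic-like cells. DC-SIGN in dermis is associated mainly with macrophage-type cells, which are expected to emigrate less readily, though not every laboratory finds this. The digest would then be a mixture and the emigrants enriched for CD1c+ cells. Sequencing the whole gate would risk reporting lineage differences as maturation, and six paired donors would simply reproduce that bias.

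Enzymatic cleavage is a poor explanation for the DC-SIGN result, because the enzyme-treated cells are the ones retaining it. It could contribute to weaker CD80 or CD86 staining, but type IV collagenase is comparatively gentle, and activation during a day of explant culture is expected anyway. Digestion can also induce stress transcripts, although these are largely recognisable and do not alter which population should be collected.

Matching the preparations on DC-SIGN negativity would be unreliable, since that marker may change with maturation and negative cells can still be macrophages. Selecting on CD80 or CD86 would build the outcome into the sort. CD1c is the better identifier, as it generally persists through emigration and separates the two populations.

The DC-SIGN drop most likely reflects macrophage-like cells staying in the tissue, with probable activation of the cells that leave, although the pilot cannot prove this. Add CD1c and sort live, single, non-autofluorescent CD45+HLA-DR+CD3−CD19−CD14+CD1c+ cells from both preparations, without gating on DC-SIGN, CD80 or CD86. Compare within donors, and describe the result as the maturation profile of that CD1c+ subset.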